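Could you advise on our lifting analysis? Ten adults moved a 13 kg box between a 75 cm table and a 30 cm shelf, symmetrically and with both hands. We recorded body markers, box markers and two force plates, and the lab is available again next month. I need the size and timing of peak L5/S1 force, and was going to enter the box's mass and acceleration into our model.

Use next month to measure hand loads with six-axis handles, and apply those instead of the box's mass. Mass-based forces miss the gradual handover between surface and hands during the first and last quarters of handling. They tend to inflate peaks, by up to around 25%, and push them towards pickup or placement.

Meanwhile, distrust existing peaks wherever the vertical pelvis residual exceeds 5% of peak net external force. Inspect its maximum, since phase averages can look acceptable. Published evidence is mixed, so run your new trials both ways to check.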